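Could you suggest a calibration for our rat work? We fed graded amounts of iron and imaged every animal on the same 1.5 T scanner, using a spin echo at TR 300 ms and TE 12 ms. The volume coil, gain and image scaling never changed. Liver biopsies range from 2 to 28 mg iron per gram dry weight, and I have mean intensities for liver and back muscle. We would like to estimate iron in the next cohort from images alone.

Use the plain mean liver intensity, S. Fit ln(biopsy iron) = a + b × S, then estimate iron as exp(a + b × S).

It is tempting to divide by muscle to cancel scanner scaling, but your fixed settings leave little to cancel. At your short TR and iron range, the muscle's own variability can add more scatter than division removes.

Evidence is thin and rats need their own check, so fit the ratio too and keep it only if it predicts omitted animals better. Hold your setup constant, because changing it invalidates a raw signal calibration.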